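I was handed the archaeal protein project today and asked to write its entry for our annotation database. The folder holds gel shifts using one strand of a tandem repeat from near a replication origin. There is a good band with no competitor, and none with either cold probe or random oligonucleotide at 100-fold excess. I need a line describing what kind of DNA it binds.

I can't write "nonspecific" from this. That much competitor could wipe out the band while binding ten times more weakly, and nobody has tested the other strand, which might be the real favorite. I don't know how often that happens, so I'll check. I'll titrate protein by surface plasmon resonance against each strand separately, the duplex, and scrambles of equal length and composition, then take ratios of the apparent dissociation constants. For now my entry will read, "This protein binds DNA, including unrelated DNA supplied in excess. Its sequence preference has not been determined."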